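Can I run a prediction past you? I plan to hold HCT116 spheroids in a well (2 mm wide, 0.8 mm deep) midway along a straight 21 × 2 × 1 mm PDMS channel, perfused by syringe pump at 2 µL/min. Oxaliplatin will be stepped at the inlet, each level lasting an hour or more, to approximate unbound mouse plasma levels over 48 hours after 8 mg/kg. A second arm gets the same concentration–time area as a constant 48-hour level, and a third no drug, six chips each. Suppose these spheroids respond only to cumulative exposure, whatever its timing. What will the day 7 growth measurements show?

The thing to work out is whether the spheroid sees the exposure you programme at the inlet. The channel holds 42 µL, so at 2 µL/min a new level takes about ten minutes to reach the midpoint. Diffusion into a well 0.8 mm deep adds roughly another 10 to 20 minutes. That will round off the steps and may trim a brief early peak, but drug that arrives late also leaves late, so the concentration–time area is preserved once washout is complete.

Losses could change the area, but oxaliplatin is hydrophilic and partitions little into PDMS, and one spheroid removes very little of what flows past. With fresh drug solutions handled alike, both treated arms should receive essentially the same cumulative exposure, which by your assumption is all that the cells respond to.

So on day 7, I would expect the stepped and constant arms to show the same growth inhibition within chip-to-chip scatter, with both smaller than the untreated spheroids to the extent that this dose is active.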